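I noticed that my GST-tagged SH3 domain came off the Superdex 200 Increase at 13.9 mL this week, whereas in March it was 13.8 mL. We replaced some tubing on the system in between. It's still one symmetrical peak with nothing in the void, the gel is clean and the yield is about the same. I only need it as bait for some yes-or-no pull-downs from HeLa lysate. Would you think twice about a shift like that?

No, I would go ahead with the pull-downs. A 0.1 mL shift is within ordinary variation over several months, and replacing tubing can easily change the volume between injector and detector by that much. A single symmetrical peak, an empty void, a clean gel and the usual yield all say that the protein is fine.

About 10 to 20 µg of bait on 20 µL of glutathione beads with 0.5 to 1 mg of lysate, for one to two hours at 4 °C, is a reasonable start, with GST alone alongside as usual. Note the tubing change in the instrument log and treat 13.9 mL as your new reference.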